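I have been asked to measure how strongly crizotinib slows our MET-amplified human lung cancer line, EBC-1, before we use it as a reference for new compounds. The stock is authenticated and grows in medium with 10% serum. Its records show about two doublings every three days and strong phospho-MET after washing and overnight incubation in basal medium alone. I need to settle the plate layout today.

My first question is whether the controls will grow. Some Met-amplified cells, particularly ones just removed from a tumor and its stroma, may still need hepatocyte growth factor (HGF). Serum, EGF and insulin may not cover that need, and stalled cells can look insensitive to an inhibitor. For such material I would supply HGF from the first plating and test the drug with and without it.

This stock, though, keeps MET phosphorylated in basal medium and divides well in its routine medium. It needs no outside ligand, and there is plenty of growth to inhibit. Adding HGF could even reduce its drug sensitivity. I will run the ordinary assay.

First, I will seed replicate wells in the usual medium, sparsely enough that controls stay below confluence. Once the cells attach, I will count spare wells for a starting value.

Second, I will add a crizotinib dilution series that includes 500 nM, holding DMSO constant across drug and vehicle wells. A MET-independent line will get the same series to help reveal general toxicity.

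Third, I will count after three days and calculate doublings as log2(final count/starting count). I will plot treated doublings relative to vehicle doublings against concentration, and repeat the experiment on separate days.

Fourth, I will blot parallel wells for phosphorylated and total MET to confirm that the drug reaches its target.

Reports on ligand requirements vary between labs, and the evidence for dependence is slim, so I will check that this thaw behaves as its records say. Provided the vehicle wells grow normally and show active MET, I can take the curve at face value. I have no reason to order HGF.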